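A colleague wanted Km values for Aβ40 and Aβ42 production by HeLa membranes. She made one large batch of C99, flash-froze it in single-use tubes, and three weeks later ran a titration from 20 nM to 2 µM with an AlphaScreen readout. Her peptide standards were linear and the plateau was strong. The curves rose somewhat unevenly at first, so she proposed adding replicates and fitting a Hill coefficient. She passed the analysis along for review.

Repeat the titration with C99 purified that day, starting the reactions as soon as it has been eluted, neutralized and quantified. Substrate kept at −80°C, especially beyond a week, can give a strong plateau and still distort the low points. Probably the two beads bind different Aβ molecules within an aggregate, inflating the signal most where product is scarce. Synthetic standards do not behave this way, and more replicates would preserve the bias.

The repeat should go as follows.

1. During the purification, solubilize the membranes in freshly made 1% CHAPSO, dilute, and preincubate for two to three hours at 37°C to improve activity. Assay at 0.25% CHAPSO, with any conditions to be compared run together.
2. Set the incubation from a time course, allowing for lags of about 10 minutes for Aβ40 and 30 for Aβ42. Read without delay, since aggregation grows with time.
3. Dilute samples to below 5 nM C99, which otherwise competes for the N-terminal antibody, and match the standards. If Aβ drops below the linear range of roughly 0.25–20 nM, dilute less and calibrate at that C99 concentration.
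4. Serially dilute real reactions, especially those near 20 nM substrate. Calculated concentration times dilution factor should agree within replicate error. If no range passes, start again with new C99.
5. Fit the validated rates to v = Vmax[S]/(Km + [S]). Give each product its own apparent Km, because the Aβ40 share falls as substrate rises. Consider cooperativity only if the uneven rise returns with fresh material.

The storage effect is a qualitative observation from a single laboratory, so nobody can say how far off her present Km is, or in which direction. Nor is less than a week proven safe. Her remaining tubes may serve for activity checks at saturation, but she should apply step 4 before relying on them.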